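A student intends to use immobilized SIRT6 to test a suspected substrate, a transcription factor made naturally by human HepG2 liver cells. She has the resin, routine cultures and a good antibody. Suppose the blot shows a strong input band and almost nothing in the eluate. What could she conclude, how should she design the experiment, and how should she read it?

The telling detail is that a sirtuin bait must capture an endogenous suspected substrate.

**Would a nearly empty lane exclude binding?** No. SIRT7 beads capture little endogenous Osterix from mouse MC3T3-E1 cells, yet capture it once the living cells have received nicotinamide. That benefit isn't established for SIRT6 or HepG2 cells, but it shows that untreated lysate can conceal a partner.

**What should her first experiment include?** She needs small nicotinamide-treated and vehicle-treated cultures, dosed before harvest. She can try 10 mM for 24 hours, a starting point borrowed from primary osteoblasts, and adjust it. Equal amounts of each lysate go onto SIRT6 resin and tag-only resin, with inputs saved from both.

**How should she read the blot?** For each lysate, she subtracts the tag-only signal from the SIRT6 signal and divides by that lysate's input. A larger fraction after treatment means untreated lysate under-detects binding, although it does not prove that the factor is a substrate. She should judge the candidate only with both fractions in hand.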